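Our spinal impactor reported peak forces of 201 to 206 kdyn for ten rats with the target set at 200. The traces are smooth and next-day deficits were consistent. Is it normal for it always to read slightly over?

Yes, that's normal. A force-controlled impactor reverses when it senses the target force, and the tip travels slightly further in the time it takes to stop, so the peak usually lands a little above the setting. Yours are only 0.5 to 3% over, and with smooth traces and consistent deficits, that is a good series.

Leave the target at 200, keep all ten rats, and report the actual force as a mean and SD alongside the setting. Record displacement and velocity for each animal too, since an unusual displacement can reveal a slipped clamp or bone contact even when the force looks right.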